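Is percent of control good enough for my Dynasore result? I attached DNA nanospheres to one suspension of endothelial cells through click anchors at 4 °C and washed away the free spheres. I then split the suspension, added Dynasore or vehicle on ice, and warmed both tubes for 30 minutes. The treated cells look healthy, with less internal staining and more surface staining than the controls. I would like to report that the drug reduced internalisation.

Divide the treated internal signal by the vehicle internal signal, using background-subtracted values per cell, and report 100 × (1 − that ratio) as the percent inhibition. Do this for each independent experiment and give the mean and spread. The ordinary calculation suits your design.

It can mislead when cells meet an inhibitor before the particles attach. Such pretreatment can reduce binding, even through synthetic anchors, so both signals drop and missing attachment gets counted as blocked entry.

You loaded a single suspension and removed the free spheres before any drug was present. Both tubes therefore started with the same bound supply. The brighter surface in the treated tube is just what you would expect when spheres stay outside while control cells take theirs in. Do not divide by the surface ratio, since that increase follows from the block and would inflate your estimate.

Show the surface signal alongside, normalised to its own control, and include the usual unpermeabilised staining control. You can then say that Dynasore reduced internalisation of prebound spheres.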